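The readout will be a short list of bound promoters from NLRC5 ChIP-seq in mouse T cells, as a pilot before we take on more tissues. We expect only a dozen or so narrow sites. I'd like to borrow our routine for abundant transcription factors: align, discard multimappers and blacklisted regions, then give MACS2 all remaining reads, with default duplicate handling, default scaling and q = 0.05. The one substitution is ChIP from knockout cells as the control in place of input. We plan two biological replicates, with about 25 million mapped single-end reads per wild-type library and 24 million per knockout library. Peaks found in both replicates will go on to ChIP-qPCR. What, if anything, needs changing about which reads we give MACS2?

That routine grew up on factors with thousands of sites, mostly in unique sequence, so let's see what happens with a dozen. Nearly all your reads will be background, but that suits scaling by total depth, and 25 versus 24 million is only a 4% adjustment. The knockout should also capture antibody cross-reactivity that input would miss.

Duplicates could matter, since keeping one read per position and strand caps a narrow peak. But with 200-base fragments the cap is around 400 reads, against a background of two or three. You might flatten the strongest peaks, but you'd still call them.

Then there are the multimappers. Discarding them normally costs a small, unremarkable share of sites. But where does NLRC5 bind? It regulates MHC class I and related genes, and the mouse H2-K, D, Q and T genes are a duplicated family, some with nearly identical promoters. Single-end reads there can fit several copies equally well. What matters, though, is whether enough distinguishable reads remain to make a peak. The filter acts on individual reads, and one or two differences between copies can be enough to place one. Each site collects fragments over several hundred bases, which gives many chances to cover such a difference. With only two or three background reads per window, even a considerably thinned peak should stand out, and the knockout is filtered in the same way.

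Copies that match throughout would be invisible, so the list can't rule out binding at those. Restoring their reads wouldn't identify the bound promoter either, because the sequence holds no information about which copy they came from. For a pilot that feeds named promoters into qPCR, that limit is acceptable.

Having only a dozen sites therefore gives me no reason to alter the input. The libraries differ in depth by just 4%, so scaling costs almost nothing and there is no imbalance to correct by discarding reads. Run the routine as you described, with all filtered reads and the knockout as control. When you read the MACS2 log, glance at the estimated fragment length to see that it fits your library, then carry forward the peaks found in both replicates.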